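When a method cannot distinguish belonging to a structure from lying near it, the neighbours get counted as members.

In membrane simulations, a calcium ion bound to a lipid can sit at the same depth as one surrounded entirely by water. A depth profile lumps them together, so binding must be measured by counting direct contacts with lipid oxygens.

In fluorescence correlation spectroscopy, flickering light reports the movement of tagged surface receptors. The focus reaches into the cell, however, so internal receptors contribute too, and are counted as surface ones unless the analysis gives them their own term.

Exercise.

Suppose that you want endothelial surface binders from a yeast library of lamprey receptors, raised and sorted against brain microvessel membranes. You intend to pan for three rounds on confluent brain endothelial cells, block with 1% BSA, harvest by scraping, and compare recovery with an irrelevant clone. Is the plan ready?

Solution. Being in the scrapings, like being at the right depth or inside the focus, establishes only proximity. Monolayers lay down extracellular matrix, and yeast attached to it match the hydrated ions and internal receptors. Cell binding will be overestimated, and an irrelevant clone, which binds neither substrate, gives no warning.

The analogies cannot supply the size of the error. It is a particular fact that microvessel membranes can carry enough matrix for its binders to outnumber surface binders. Nor will better analysis suffice, since the wrong clones are regrown each round.

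Prepare matrix from the target cells, decellularized without enzymes. Begin every round, the first included, with 8 × 10⁶ yeast per six-well matrix well for two hours at 4°C. Transfer unbound yeast and two washes to live cells. Plate recoveries from both, regrow only the cell-bound yeast, and continue until their recovery clearly exceeds both matrix and control recovery.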